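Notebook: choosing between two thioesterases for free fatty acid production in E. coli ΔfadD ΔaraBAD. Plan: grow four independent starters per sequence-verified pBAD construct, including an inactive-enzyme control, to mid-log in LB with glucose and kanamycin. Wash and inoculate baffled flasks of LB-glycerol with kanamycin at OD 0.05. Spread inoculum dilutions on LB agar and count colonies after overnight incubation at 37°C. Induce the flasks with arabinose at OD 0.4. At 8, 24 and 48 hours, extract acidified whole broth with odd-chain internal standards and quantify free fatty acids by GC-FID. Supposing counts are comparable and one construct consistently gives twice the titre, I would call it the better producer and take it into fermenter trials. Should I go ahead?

A twofold gap in titre could mislead if the flasks started with different numbers of productive cells, so I will begin with the plating. Plain LB agar counts cells whether or not they carry the plasmid. However, these starters are in mid-log under kanamycin, with glucose repressing pBAD, so there is little opportunity for plasmid-free cells to accumulate or for thioesterase toxicity to skew one inoculum. Total counts should be a fair measure of what goes in.

Could induction differ? Washing removes the glucose, glycerol causes little catabolite repression, and the araBAD deletion prevents either strain from consuming the inducer. Both are induced at the same density. One enzyme may still express better or burden its host more, which would matter for a claim about catalytic activity. Here the choice is between production constructs, and those properties are part of what makes one better.

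The measurement deserves a look because thioesterases can release different chain lengths. Longer acids tend to stay with cells or precipitate, while shorter ones enter the medium, so sampling supernatant could favour one enzyme. Extracting acidified whole broth recovers both pools. Odd-chain standards track recovery, and with ordinary GC-FID calibration, residual chain-length bias is unlikely to create a twofold gap. Fatty acids from the medium and host membranes are represented in the inactive-enzyme control, while the fadD deletion largely prevents reconsumption. Sampling through 48 hours should also distinguish an early lead from a sustained advantage.

The ranking could shift under fermenter feeding, aeration and pH control, but finding that out is the purpose of the next stage. None of these risks looks strong enough to justify a change, and I am fairly confident that a consistent twofold advantage would identify the better producer under these conditions. I would go ahead as planned.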